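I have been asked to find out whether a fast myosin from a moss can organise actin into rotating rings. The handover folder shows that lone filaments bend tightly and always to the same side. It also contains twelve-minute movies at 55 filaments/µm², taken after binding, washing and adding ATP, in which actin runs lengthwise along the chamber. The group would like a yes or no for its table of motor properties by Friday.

The figure of 55 filaments/µm² stands out, because it is several times what collective motion requires. Such crowding appears to lock filaments into streams set by perfusion, so even a capable motor could look negative. Filming longer would only partly compensate. I will dilute the actin to give about 15 filaments/µm², verify that as labelled count/(area × labelled fraction), and look for rings between ten and twenty minutes after ATP. That density is not established for this moss protein, so I will also try either side of it before entering a no.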